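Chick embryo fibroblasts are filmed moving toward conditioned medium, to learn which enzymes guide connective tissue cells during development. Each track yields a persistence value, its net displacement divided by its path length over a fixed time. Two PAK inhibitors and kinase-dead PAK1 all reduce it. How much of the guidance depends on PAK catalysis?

Measure the loss again with PI3K inhibited. Let R be persistence with the gradient minus persistence without.

All three treatments leave inactive PAK, which seems to scaffold excess PI3K signalling. Each therefore combines lost catalysis, C, with that disturbance, S. Assuming additivity:

R(vehicle) − R(PAK blocked) = C + S.

Suppressing the excess removes S:

R(PI3K blocked) − R(both blocked) ≈ C.

This requires that guidance survive PI3K inhibition and PAK remain blocked. Findings vary, with phospho-AKT dropping in certain cancer lines, so examine phospho-AKT and cortactin rings beforehand, and again to confirm suppression.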